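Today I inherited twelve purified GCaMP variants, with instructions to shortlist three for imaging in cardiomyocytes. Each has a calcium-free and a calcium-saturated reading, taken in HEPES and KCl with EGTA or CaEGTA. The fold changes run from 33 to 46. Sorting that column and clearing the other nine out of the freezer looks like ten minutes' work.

I cannot discard anything yet, because those buffers lack the magnesium found in cytosol. Millimolar Mg²⁺ can multiply a GCaMP's baseline several times while its maximum stays fixed, and one mutation can change how much. My last-placed variant might really be the best. I will reread all twelve at matched concentration, with and without 1 mM free Mg²⁺, corrected for chelation, and sort by saturated over calcium-free fluorescence with magnesium. Few sensors have been examined this way, so I will confirm the shortlist in our cardiomyocytes.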